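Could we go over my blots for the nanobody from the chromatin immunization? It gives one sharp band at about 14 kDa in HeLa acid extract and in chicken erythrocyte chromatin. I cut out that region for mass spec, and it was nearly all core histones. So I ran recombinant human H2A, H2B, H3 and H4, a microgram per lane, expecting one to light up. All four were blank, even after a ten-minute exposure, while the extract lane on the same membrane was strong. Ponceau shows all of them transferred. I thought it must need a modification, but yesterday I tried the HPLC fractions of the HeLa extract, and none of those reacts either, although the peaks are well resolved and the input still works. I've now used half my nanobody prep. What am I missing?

Your nanobody probably recognizes two histones together, most likely the H2A-H2B dimer. They run close enough in extract to overlap and probably refold together on the membrane as SDS is removed, giving one sharp band. Separate lanes and HPLC both split them up, whereas a modification should have survived HPLC.

Run one blot with recombinant H2A plus H2B (1 µg each in the same lane), H3 plus H4, all four, pooled HPLC fractions and input. Keep your original gel and transfer conditions, since better separation could reduce the overlap. A reactive pair gives you the answer. If only the pool reacts, suspect a partner plus a modification or variant, and omit fractions in turn. If only input reacts, check the flow-through and column wash for a lost component.

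Confirm by ELISA with single histones, folded dimers and nucleosomes, and by overlay: incubate strips of each blotted histone with its soluble partner or buffer, wash and probe. Only strips given the partner should react. To save nanobody, probe in 1 mL in a sealed bag and reuse the solution.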